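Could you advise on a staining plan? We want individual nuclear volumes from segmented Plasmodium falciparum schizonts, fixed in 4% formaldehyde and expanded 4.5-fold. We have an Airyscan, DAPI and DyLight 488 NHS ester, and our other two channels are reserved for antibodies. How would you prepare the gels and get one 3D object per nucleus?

You'll need edges between tightly packed objects, and your only candidate for supplying them is an all-purpose stain. With a stain like that, the solution it goes into can determine what you see, so don't leave that choice to custom.

Custom says to keep protein away from an NHS ester. In your gels, though, dye in plain PBS highlights protein-dense structures and gives poor boundary contrast. Touching nuclei may then merge into one object and inflate your volumes. With 3% BSA in the dye solution, you get outlines of the red cell, parasite and nuclear membranes. The reason is unknown and the gain hasn't been quantified, so compare both on pieces of one gel first.

After blocking and primaries, incubate with 10 µg/mL dye, secondaries and DAPI in 3% BSA/PBS for 2.5 hours at room temperature, in the dark. Wash three times for 10 minutes in PBS with Tween-20, re-expand in water and image at 0.2–0.3 µm spacing. Subtract the NHS channel from DAPI, threshold automatically, and inspect the surfaces for merged, split or eroded nuclei. Divide by about 91 to correct for your expansion, and report the results as DNA-based volumes.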